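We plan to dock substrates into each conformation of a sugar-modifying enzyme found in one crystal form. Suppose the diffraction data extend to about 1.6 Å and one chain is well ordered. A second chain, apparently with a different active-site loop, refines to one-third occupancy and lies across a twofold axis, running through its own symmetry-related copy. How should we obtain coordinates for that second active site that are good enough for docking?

The telling detail is that the second chain shares space with its symmetry mate. Diffraction averages over cells, so this chain has a third of the normal density, superimposed on its mate's. Building there directly can put docking side chains into the wrong molecule's density.

After excluding twinning, incorrect symmetry and missed superlattice reflections, undo that average in a model. Choose an axis, say a, whose tripling permits clash-free packing, and keep the space group if its operators still apply. Place the ordered chain at translations 0, a and 2a, and the second chain once, all at full occupancy.

Let O and P be the full-occupancy structure factors of the ordered and partial chains, including their mates. The measured crystal gives

F(h, k, l) = O + P/3.

At indices (3h, k, l) of the larger cell, the three ordered copies scatter in phase, giving

F′(3h, k, l) = 3O + P = 3F(h, k, l).

Reindexing the data as (3h, k, l) therefore changes only the scale, and leaves them one-third complete. The missing terms are the ones that distinguish the three subcells. Generate free-R flags for every reflection, measured or not, preserving existing assignments, and REFMAC5 fills those terms from the model. The densities separate, which can make building considerably easier, but no experimental information is added.

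In each round, correct the second chain and one ordered chain, regenerate the translated copies, and refine with noncrystallographic symmetry restraints. Validate geometry and rotamers extensively. The difference map contains only measured terms and so repeats with the original a. Assign each peak to a copy by chemistry and contacts.

Finally, collapse into the measured cell and delete the duplicates. Keep the ordered chain at full occupancy, set the second chain and its solvent to 0.33, and refine once against the original data. Check R-free and the difference density around the loop, and dock into this model only where those checks support it.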